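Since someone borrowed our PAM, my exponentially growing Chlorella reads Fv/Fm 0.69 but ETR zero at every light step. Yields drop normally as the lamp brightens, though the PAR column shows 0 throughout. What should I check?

Your Chlorella is fine, and the PAR setting has almost certainly been changed. ETR is yield multiplied by PAR and two constants, so zero PAR gives zero ETR.

First check whether the software is reading an external light sensor that is now unplugged, and switch back to the internal PAR list. If that list contains zeros, reload your calibration or measure each step with a quantum sensor at the sample position. If you normally use an external sensor, check its connection and calibration factor, then test it with a torch.

Your existing runs are recoverable if the lamp settings and geometry are known. Multiply each yield by the true PAR for relative ETR. Also check that the absorptance and PSII factors match your earlier files (commonly 0.84 and 0.5), then save a copy of the settings.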